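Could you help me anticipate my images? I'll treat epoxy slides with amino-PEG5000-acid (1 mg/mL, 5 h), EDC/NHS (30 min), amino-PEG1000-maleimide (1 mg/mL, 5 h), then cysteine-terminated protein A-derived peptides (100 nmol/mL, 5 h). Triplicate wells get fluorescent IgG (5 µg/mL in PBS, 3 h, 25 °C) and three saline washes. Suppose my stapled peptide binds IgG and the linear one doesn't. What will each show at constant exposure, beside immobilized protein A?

The stapled-peptide wells should show clear fluorescence across the coated area, while the linear-peptide wells should be dark or faint, close to background. Protein A should also be bright, probably the brightest, provided your IgG is a species and subclass that it binds well.

Your antibody is at roughly 33 nM. Protein A has several binding domains and nanomolar affinity for suitable IgG, so it should capture plenty in three hours and retain it through the washes. The stapled peptide presents a single, smaller binding surface and may lose more during washing, although dense coupling can compensate. Its brightness relative to protein A therefore reflects surface density and dissociation rate as well as affinity.

Could IgG sticking to the coated glass pass for capture? It would have to adsorb heavily enough to rival the specific signal, which is unlikely here. PEG layers resist protein adsorption, the antibody is dilute, and the washes remove loosely held material. Leftover maleimides have little to react with, since the cysteines of intact IgG are almost all in disulfides. Both peptides also sit on the same linker, so any residual sticking would add a similar faint haze to both, and the linear wells will show you how much there is.

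Choose an exposure that keeps the brightest wells below saturation, and the contrast between stapled and linear peptides should be evident in all three replicates.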